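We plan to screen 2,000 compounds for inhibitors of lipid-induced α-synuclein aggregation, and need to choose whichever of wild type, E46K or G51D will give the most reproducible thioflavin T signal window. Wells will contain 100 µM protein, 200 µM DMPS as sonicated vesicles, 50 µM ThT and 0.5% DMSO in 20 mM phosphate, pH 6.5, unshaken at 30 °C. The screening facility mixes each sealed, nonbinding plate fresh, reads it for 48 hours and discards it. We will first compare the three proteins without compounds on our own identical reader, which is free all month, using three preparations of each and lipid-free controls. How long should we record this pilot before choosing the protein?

The facility reads each fresh plate for 48 hours and then discards it, so the protein you want is the one that separates most reliably from its background within that time. Your reader is identical, which means the pilot can reproduce those conditions directly.

At two lipids per protein, you should have vesicle surface for nucleation and plenty of free monomer for growth. Low salt and pH 6.5 favor the reaction without shaking. The mutations can change both membrane binding and growth rate, though, so one variant may still be in its lag phase when another has risen substantially.

That makes the free month tempting, because a slow variant might eventually give the brightest signal. But a window that opens on day five is one your screen will never see. A flat trace at 48 hours wouldn't show that the protein cannot aggregate, yet it would be a sound reason to reject it here.

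Missing the plateau matters if you want to fit a mechanism or compare final yields, but inhibitors can be detected on a rising curve, provided it rises reproducibly. Your three preparations will test that. The lipid-free controls will reveal aggregation that doesn't depend on vesicles, and evaporation or drift after two days cannot affect the screen. Even if all three proteins failed, you would need to change the conditions, however good they looked a week later.

Record for 48 hours, then choose the protein with the best separation from its lipid-free control relative to the scatter, judged by its weakest preparation at a fixed readout time. As one precaution, run each preparation with independently sonicated vesicles shared across the three proteins, keeping the 0.5% DMSO, so that a lucky lipid batch cannot pick the winner. I can't tell you with confidence which variant will come first, but I am very sure that 48 hours is the right period for choosing it.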